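A process can seem dispensable merely because something else produces its result when it is gone.

Annexin A2, a protein on endothelial cells, is clipped by the protease plasmin. Inhibit plasmin in a culture containing serum, and a blot may barely change, because another protease leaves a fragment of almost equal size.

Nerve spikes admit calcium into axons, so calcium is often used to report firing. However, fly memory neurons expressing a foreign sodium channel for several days can nearly stop spiking while axonal calcium looks normal, probably through slow depolarisations and local compensation. In each case, the measurement cannot tell the usual mechanism from its substitute.

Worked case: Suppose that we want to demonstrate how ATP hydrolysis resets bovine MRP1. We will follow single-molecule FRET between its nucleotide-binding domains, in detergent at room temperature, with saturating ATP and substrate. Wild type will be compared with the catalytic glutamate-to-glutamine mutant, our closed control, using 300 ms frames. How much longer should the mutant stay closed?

Again one mechanism is disabled and only the end result is scored, leaving room for a substitute to hide the loss. Hydrolysis stands where plasmin and spiking stood, and the fall in FRET is the band or calcium signal. The substitute is separation of the domains with ATP still intact.

Analogy cannot supply the rates, but for MRP1 they are known: expect about 30 seconds for both proteins. We might wrongly conclude that hydrolysis has no role in resetting, when wild type normally opens after hydrolysis and the mutant opens by undoing closure.

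The mutant therefore provides no persistently closed control, even though closed molecules predominate and yield a closed structure. Nor can we simply stack inhibitors, as with two proteases, because the other usual trap, vanadate, requires hydrolysis. Test wild type with 1 mM orthovanadate beside the mutant and untreated wild type, keeping 5 mM Mg-ATP and substrate present. Measure closed occupancy and bleaching-corrected dwell time, and call a sample trapped only if it clearly outlasts untreated wild type.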